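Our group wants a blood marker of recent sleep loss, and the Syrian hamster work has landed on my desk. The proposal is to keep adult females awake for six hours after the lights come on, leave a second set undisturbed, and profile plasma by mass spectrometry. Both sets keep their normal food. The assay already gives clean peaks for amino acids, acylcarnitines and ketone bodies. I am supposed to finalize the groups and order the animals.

Plasma metabolites track energy balance, and keeping an animal awake can shift that balance even with food freely available. Mice can lose around a twentieth of their weight in six hours, and their intake may hold steady or more than double. The evidence varies by lab and may not transfer to hamsters, so I'll check before accidentally developing a hunger marker.

My pilot will measure consumption, accounting for spilled, hoarded and pouched food. Each hamster's final weight, with pouches empty, gets compared with her mean at that clock time on two baseline days.

Increased eating means matching intake or withholding food from both sets, although it won't rule out a deficit.

Weight loss means pair-feeding is inadequate, because equal food doesn't cover unequal needs. I would then order a third set to fast undisturbed, titrated to the same loss, with sleep monitored. I'd also consider supplemented awake animals with diet-matched sleepers, verifying that weight holds. These controls are logical but unproven.

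I'll draw blood at one circadian time without refeeding and measure stress hormones too. A promising marker must distinguish sleepless hamsters from fed and fasted sleepers alike.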